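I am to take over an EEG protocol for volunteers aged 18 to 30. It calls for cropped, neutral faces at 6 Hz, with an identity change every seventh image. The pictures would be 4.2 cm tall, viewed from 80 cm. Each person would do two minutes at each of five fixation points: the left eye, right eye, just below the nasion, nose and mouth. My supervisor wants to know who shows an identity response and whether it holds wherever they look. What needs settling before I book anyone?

I need the visual angle first. It is 2 × arctan(4.2/160), or 3°, and that is the main thing to change. Such a compact face seems as though it should make fixation irrelevant, but it weakens the identity response. Most of my volunteers would reach significance at some points and miss at others, with only a small minority passing all five. I couldn't catch this from the base response, which almost always stays significant.

Perhaps fine detail is hard to take in at a glance, or perhaps discrimination is intact and the scalp signal is just smaller. I needn't settle that, since larger faces help either way.

Detection flattens out near 6.7°, so I want 6.7–12°. Using height = 2 × distance × tan(angle/2), that means 9.4–16.8 cm. Even then, I should expect roughly a third of people to miss somewhere.

For each person and position, I'll pool occipitotemporal channels and add harmonics one to nine of 6/7 Hz, skipping the seventh, which is the base rate. I'll subtract the mean of the neighboring bins and divide by their standard deviation, requiring z > 1.64.

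To look for favored positions, I'll first confirm that most people pass everywhere at my size, and set it aside for this purpose if they don't. Then I'll take each person's five baseline-corrected amplitudes and flag any exceeding their median by more than 2.5 scaled median absolute deviations. Noise can produce a flag, so it has to recur in another recording.

Failures must repeat too. If one does, I'll record twice at each of the other positions before considering that person a weak discriminator.

I'll change the picture height to 12 cm, about 8.6°, and then open bookings.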